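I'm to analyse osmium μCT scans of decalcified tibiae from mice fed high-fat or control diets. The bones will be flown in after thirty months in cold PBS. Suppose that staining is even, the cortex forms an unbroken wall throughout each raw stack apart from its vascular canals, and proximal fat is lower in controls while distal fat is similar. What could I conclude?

A low reading from an old, shipped container makes me ask whether something got out, since escaped contents look like contents that never existed. Tibiae with this sort of history can rupture proximally, for reasons not yet settled, and lose proximal and total fat while keeping their distal signal. That would resemble my controls, and the distal agreement wouldn't exclude it.

But that loss needs a breach, and these walls are continuous. They're seen in the raw images, where no interpolated contour could cover a gap, and after all the storage and travel.

I can therefore read the difference normally. I'll keep every bone, use one threshold, and calculate fat as a percentage of marrow volume. If the statistics support it, I'll conclude that the high-fat diet increases proximal marrow fat.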